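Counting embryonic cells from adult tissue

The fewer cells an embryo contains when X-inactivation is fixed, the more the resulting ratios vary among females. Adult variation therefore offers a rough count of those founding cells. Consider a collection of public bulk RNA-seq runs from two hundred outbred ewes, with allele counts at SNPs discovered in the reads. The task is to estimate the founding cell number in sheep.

Under independent, unbiased choice, N ≈ 0.25/V, where V is the mean of (μ − 0.5)² and μ is each ewe's ratio. Extreme animals dominate V: a value of 0.80 contributes nine times as much as 0.60. A few falsely skewed samples therefore make N too small.

Such samples occur in archives, for uncertain reasons, and can look flawless on the X even after reference-bias filtering. Their autosomes give them away, so screen before computing V.

Call and filter SNPs identically on the X and its two closest autosomes by size, also excluding pseudoautosomal and escape regions. On each chromosome, transform at least ten reference fractions by x = max(r, 1 − r). Estimate μ, bounded by 0.5 and 1, by maximum likelihood from Normal(x; μ, σ) + Normal(x; 1 − μ, σ). Check that the autosomal baseline is 0.50–0.60, then **admit a ewe to V only when both autosomes are below 0.60.**

Even then, N is rough, because mild skew is poorly resolved and almost total skew hides heterozygous sites in RNA.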